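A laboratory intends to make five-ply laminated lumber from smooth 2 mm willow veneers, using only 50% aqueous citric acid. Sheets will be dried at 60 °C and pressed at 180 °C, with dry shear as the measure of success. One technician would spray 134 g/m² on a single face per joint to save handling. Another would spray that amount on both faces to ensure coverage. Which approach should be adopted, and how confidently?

Model answer: The second proposal assumes that treating both sides of an interface is, at worst, wasteful. That assumption comes from adhesives that provide the bonding layer themselves. Where an agent instead reacts with the substrate, a second application alters both the dose and the surface that the first must meet, and need not improve anything.

Citric acid is such an agent, esterifying the wood's lignin and carbohydrates. In poplar, a coated face bonds well to a bare one, whereas two equally coated faces separate badly. This is a qualitative observation with no established cause, so it gives grounds for suspicion in willow, but no certainty. The risk is that the extra coverage ruins the panels and willow is dismissed as unsuitable.

The laboratory should provisionally coat one face per joint and press it against untreated wood. It should spray 134 g/m² on the tops of the first four sheets, mark them, dry for six hours, and stack them face up beneath a bare fifth, pressing in stages to a peak of 3 MPa.

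Before production, it should compare replicate panels carrying the full dose on one face, half on each, and the full dose on each, all dried and pressed alike. This should reveal whether placement or quantity matters in willow. The one-face method can be adopted if its cut edges are intact and dry shear exceeds 1 N/mm².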